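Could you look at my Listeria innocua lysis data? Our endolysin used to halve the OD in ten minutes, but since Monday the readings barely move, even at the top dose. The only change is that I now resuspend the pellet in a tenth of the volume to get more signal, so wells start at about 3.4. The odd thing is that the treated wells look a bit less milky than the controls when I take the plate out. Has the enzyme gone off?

Your enzyme is probably fine. An OD of 3.4 is far beyond the reader's linear range for cell suspensions, so plenty of cells can lyse while the number barely moves. The less milky wells suggest that's happening. You also have ten times more cells per enzyme molecule, so halving them takes longer.

Go back to your old resuspension volume, aiming for a starting OD600 of 0.6 to 1.0 in the well, and run your usual dose beside a buffer control. The ten minute halving should return. If it doesn't, try a fresh enzyme aliquot and fresh log phase cells.

If you still have today's plate, dilute treated and control wells tenfold and reread them to reveal the hidden difference. I'd repeat the runs since Monday, as their rates aren't recoverable.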